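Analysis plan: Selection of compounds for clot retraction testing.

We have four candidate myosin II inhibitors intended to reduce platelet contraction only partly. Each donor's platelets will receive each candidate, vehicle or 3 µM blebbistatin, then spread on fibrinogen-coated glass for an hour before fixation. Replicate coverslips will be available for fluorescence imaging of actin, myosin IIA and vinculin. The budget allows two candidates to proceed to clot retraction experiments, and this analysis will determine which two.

Selection will rest on molecular packing. Ranking by shape or adhesion length would favour strong inhibitors and discard the mild ones we want, since partly weakened platelets look almost normal.

STED will provide background-subtracted integrated phalloidin intensity divided by bundle width at half maximum, and median myosin IIA cluster intensity per cell. Vinculin STORM will provide cluster area and density, defined as localisations divided by cluster area. DBSCAN will start at 17 nm and 15 points, be checked on controls, and then remain fixed.

Each donor's samples will share staining, acquisition and blinking correction. Blinded measurements from 20 to 50 cells per condition will be summarised by cell, then by donor, and paired with vehicle.

A candidate will qualify if it resembles the blebbistatin benchmark, with lower actin intensity per width, dimmer myosin, and larger, sparser vinculin clusters, while adhesion length, alignment and area stay near control values. Because this signature is indirect and unproven for new compounds, a pilot will establish variability. The two qualifiers whose partial force loss is most consistently confirmed on microposts will advance.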